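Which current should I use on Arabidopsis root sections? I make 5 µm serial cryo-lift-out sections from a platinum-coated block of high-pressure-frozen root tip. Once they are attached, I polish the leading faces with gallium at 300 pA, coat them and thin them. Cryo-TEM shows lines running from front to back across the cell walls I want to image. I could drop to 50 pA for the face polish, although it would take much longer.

Put platinum on the section tops before you polish. Those lines sound like curtains, and lowering the current is unlikely to cure them while the tops are bare. The block's coating does not cover surfaces created by sectioning. The likely trouble is that the beam transfers the top's roughness into the face, so the later coating is uneven and mills unevenly.

With all sections attached, face the grid squarely toward the gas injector and deposit organometallic platinum for around 20 seconds. Turn the grid perpendicular to the ion beam and polish through the cap with a cleaning cross-section at 30 kV, 1 nA and about 4 µm depth. If you still see grooves, check that the cap survived before touching the current. Then return to about 10°, coat the faces for around 60 seconds and thin normally.

Experience elsewhere is mixed and the gain has not been quantified, so try one section each way. In the TEM, you want a solid platinum band with few lines behind it.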